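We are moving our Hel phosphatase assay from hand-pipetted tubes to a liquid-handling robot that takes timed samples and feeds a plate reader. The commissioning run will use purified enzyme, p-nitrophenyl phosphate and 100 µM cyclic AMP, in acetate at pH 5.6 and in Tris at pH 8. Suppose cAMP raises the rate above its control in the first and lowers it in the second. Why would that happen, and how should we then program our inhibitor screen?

That is established behaviour for Hel: cAMP stimulates it at pH 5.6 and inhibits it at pH 8, whether or not the protein carries a purification tag. Nobody knows why. Altered protonation is one untested idea, but your buffer changes along with the pH and could be responsible instead. Seeing the switch on the robot would not distinguish these, or show at what pH it occurs.

The practical consequence is that an acid-only program can reject real inhibitors. Have the robot dispense each candidate into both buffers at 100 µM, with 15 nM enzyme and 1 mM substrate. Reserve ligand-free and enzyme-free wells for each buffer. Because nitrophenol's colour varies with pH, deliver each 60 µL sample into 100 µL of 3 M NaOH before the 405 nm read. Lengthen the alkaline sampling schedule if its controls barely clear the blanks.

Set the software to divide each blank-corrected linear slope by the control slope from the same buffer. Flag reproducible decreases in either one, and recheck those compounds in the solution where you intend to use them.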